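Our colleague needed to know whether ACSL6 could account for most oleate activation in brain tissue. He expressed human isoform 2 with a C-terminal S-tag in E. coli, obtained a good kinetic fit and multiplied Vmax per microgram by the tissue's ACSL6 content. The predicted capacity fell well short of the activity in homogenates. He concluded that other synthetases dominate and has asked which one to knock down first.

It is too early to choose a target, because the shortfall may come from the construct. ACSL6 carrying a short C-terminal tag can be an order of magnitude less active per molecule than ACSL6 tagged at the N-terminus. The extra residues probably obstruct the domain movement that completes the active site. A good fit cannot reveal this, and any loss passes straight into the tissue estimate.

He should build full-length ACSL6 with an N-terminal hexahistidine tag and a stop directly after the native sequence. In separate cultures, he should also prepare untagged, original and empty-vector membranes, since the C-terminal fusion can suppress co-expressed enzyme. After quantifying monomer plus dimer with a single ACSL6 antibody, he can calculate (sample rate − empty-vector rate) / ACSL6 amount and refit. Tissue capacity should then be recalculated, using the untagged Vmax if the constructs disagree.

The evidence for the penalty is narrow and laboratories' results conflict, so he needs this direct check. Neither a fixed correction nor agreement with published C-terminal fusions can replace it.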